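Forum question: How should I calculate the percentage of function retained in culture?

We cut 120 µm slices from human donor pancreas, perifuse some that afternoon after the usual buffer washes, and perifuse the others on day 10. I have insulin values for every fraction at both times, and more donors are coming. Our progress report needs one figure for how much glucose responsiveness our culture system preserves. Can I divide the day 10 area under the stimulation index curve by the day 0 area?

Best answer: That ratio will probably overstate preservation. Cutting temporarily suppresses the insulin response to glucose, and a few hours of washing do not appear to reverse this, so your denominator is too small. For upcoming donors, culture the reference slices for about 24 hours on gas-permeable dishes before perifusing them. Then calculate 100 × day 10 area ÷ rested area within each donor. No correction factor exists for your earlier runs, so label them as relative to unrested tissue. The evidence is limited, but you can check it by testing neighboring slices with and without the rest.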